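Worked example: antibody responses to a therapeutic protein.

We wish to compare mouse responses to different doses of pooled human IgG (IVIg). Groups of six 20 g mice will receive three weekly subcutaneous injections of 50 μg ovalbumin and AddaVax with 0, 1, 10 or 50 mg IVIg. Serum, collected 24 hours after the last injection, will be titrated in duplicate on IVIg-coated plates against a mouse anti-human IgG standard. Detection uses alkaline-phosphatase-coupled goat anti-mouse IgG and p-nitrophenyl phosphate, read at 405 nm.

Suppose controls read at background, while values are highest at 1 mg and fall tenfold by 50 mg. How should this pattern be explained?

Follow a mouse anti-human IgG molecule from the plasma cell to your plate. It first enters a circulation containing the very antigen it recognises. Human IgG persists for days in mice, so at 24 hours after the third injection there will be freshly absorbed IVIg on top of what remains from earlier doses. Antibody that binds it may be cleared in immune complexes and never reach your tube. What does reach the tube may have its binding sites occupied, in which case it is washed out of the well. The colour at 405 nm reports only antibody that was available to bind the coating.

The competition is likely to be large. A 50 mg dose is 2.5 g/kg, and could give serum concentrations of very roughly 10 mg/mL, against perhaps 0.2 mg/mL after 1 mg. Even diluted a thousandfold, the high-dose serum would put about 1 μg of soluble human IgG in a 100 μL well, more than is usually bound to the plastic. Titration may relieve some interference, but it cannot restore cleared antibody or reliably separate stable complexes. Your standard faces no such competitor, and the background readings in controls don't test for it.

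High-dose tolerance or immunomodulation by IVIg could also lower antibody production. However, masking and clearance could readily produce a tenfold fall even if production were unchanged or increased.

The likeliest explanation is therefore interference by residual IVIg, and the pattern does not establish a weaker response at higher doses. Measure human IgG in the sera, then spike the 1 mg group's serum to the level found in the 50 mg group and see whether its signal collapses. For the real comparison, bleed again several weeks later, once human IgG has cleared, or use a validated acid-dissociation assay. An ELISpot on washed node, spleen or marrow cells would count antibody-secreting cells without the serum competitor.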